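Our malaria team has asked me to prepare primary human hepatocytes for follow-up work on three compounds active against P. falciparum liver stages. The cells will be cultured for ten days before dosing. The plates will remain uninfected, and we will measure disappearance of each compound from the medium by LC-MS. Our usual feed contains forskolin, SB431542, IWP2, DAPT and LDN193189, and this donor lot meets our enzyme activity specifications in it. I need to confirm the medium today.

This cocktail would worry me if I had to grow schizonts in it. It keeps hepatocytes differentiated while supporting parasite number and size poorly, so for an infection assay I would select additives individually by their effects on the parasite.

These plates will never contain a parasite, however. We are measuring metabolism by the hepatocytes themselves, so their differentiated function is exactly what I need to preserve. The enzyme specifications bear directly on that readout, and this lot already meets them in this feed. I have no reason to take the recipe apart.

I will use the usual five-compound medium on its normal schedule. On day ten I will dose the test compounds alongside our reference substrates, with cell-free wells to reveal chemical breakdown or binding to plastic. I will sample over time, check viability, and plot the natural logarithm of the fraction remaining against time. The negative of the slope gives the rate constant k, and the half-life is 0.693 divided by k.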